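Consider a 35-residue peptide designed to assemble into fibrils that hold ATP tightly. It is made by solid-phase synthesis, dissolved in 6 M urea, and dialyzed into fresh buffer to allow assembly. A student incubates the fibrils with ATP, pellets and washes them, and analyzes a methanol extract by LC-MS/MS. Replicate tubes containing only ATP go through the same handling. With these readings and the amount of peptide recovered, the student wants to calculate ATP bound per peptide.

The first question is whether the material could have held nucleotide before the experiment began. Proteins isolated from cells can retain host ATP and ADP even after urea treatment and long dialysis. A protein-free blank misses that contribution, so such preparations need a separate extraction of protein that received no ATP.

This peptide, however, was built chemically. It has never been inside a cell, and it first met ATP in the assay. There is no host nucleotide to account for, and the ordinary blank, which measures free ATP surviving the washes, is the appropriate one.

The student should therefore convert the readings to moles and calculate:

ATP per peptide = (ATP in the fibril sample − ATP in the ATP-only tube)/recovered peptide.

Recovered peptide belongs in the denominator because some material is lost during washing. Binding is supported when the difference exceeds the uncertainty among replicates. Since bound ATP can also leave during the washes, the result is reported as a lower bound.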